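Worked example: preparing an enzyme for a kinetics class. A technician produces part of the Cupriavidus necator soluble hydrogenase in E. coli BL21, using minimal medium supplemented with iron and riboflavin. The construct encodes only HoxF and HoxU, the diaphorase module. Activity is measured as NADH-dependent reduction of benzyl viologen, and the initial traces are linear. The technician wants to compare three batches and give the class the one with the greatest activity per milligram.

These traces arise as electrons pass from NADH to the dye through a module containing flavin and iron–sulfur clusters. Nickel dose matters when BL21 must also build the hydrogen-splitting [NiFe] site. Experience then varies among laboratories, and readers should test 1 to at least 100 µM for themselves. That site lies in HoxH, which this construct lacks, so the ordinary comparison is valid. Subtract the enzyme-free blank, convert each slope to micromoles per minute, divide by the milligrams of protein assayed, and choose the most active batch.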